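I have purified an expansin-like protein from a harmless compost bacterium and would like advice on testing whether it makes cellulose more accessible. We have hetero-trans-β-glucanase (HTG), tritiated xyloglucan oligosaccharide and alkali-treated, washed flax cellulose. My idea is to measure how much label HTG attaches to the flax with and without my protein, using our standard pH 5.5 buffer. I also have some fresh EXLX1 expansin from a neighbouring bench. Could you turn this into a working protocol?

The most important change is to let the contrast with and without your protein determine the pH. EXLX1 gives no significant stimulation at pH 5.5, even though HTG works best there. Its effect is strongest at 4.5 and moderate at 6–6.8. Your standard buffer could therefore make you discard an active protein. This unexplained pattern is known for only one protein pair, so yours needs its own scan.

1. Plan triplicates of your protein, EXLX1 and buffer alone at pH 4.5, 5.5, 6 and 6.8, with inactive-HTG blanks.
2. Make scaled-up mock reactions and adjust the succinate until each mixture reaches its target, because the sample's phosphate moves the pH.
3. Moisten 20 mg of flax cellulose with 20 µl of phosphate-buffered saline containing 400–800 ng of test protein, or none.
4. Supply HTG and 1 kBq of oligosaccharide in 10 µl of 0.45 M sodium succinate with 0.1% bovine serum albumin (BSA). BSA appears to keep HTG from being trapped on cellulose. Without it, your candidate might look active merely because it is protein.
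5. Seal the tubes and leave them at 22°C for 24 hours, having checked that HTG stays linear. End the reactions with 30% formic acid.
6. Strip unattached label with 6 M NaOH at 20°C for 12 hours, followed by 6 M NaOH at 100°C for one hour. Wear face protection and use alkali-resistant vessels. Rinse overnight under running water, then measure by scintillation counting.
7. At each pH, compute R = (protein counts − blank) / (buffer counts − blank). Continue wherever R is largest and reproducible, with counts well above the blank.
8. At that pH, look for a rising dose response, persistence with much more BSA, no stimulation when soluble xyloglucan replaces flax, and only background without HTG.

Passing these checks supports expansin-like action on cellulose. If EXLX1 also fails at every pH, troubleshoot the assay before judging your protein.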